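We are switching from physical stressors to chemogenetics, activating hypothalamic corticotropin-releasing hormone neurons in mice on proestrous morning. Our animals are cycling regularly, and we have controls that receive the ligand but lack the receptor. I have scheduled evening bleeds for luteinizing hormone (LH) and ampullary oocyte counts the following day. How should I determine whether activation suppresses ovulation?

Your manipulation might shift ovulation as well as suppress it. Eggs shed early can be past the ampulla by morning, so finding none there is inconclusive even with flat evening LH.

Take both oviducts whole and, if an ampulla is empty, tease that duct open from end to end. Note how many eggs you find and where. Downstream eggs suggest early ovulation, while two thoroughly searched, empty ducts mean none was detected yet. Support comes only from limited stress work, so verify any shift in your model with an earlier collection.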